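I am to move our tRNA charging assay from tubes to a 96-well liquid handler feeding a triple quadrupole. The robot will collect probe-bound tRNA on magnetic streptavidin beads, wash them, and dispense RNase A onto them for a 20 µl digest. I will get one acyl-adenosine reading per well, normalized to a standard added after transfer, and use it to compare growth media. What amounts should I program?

I'm tempted to dispense double beads to cover washing losses. But in digests this small, doubling an already sufficient mass sacrifices about 60% of the signal, and my standard arrives too late to correct that. This is known for just one tRNA and bead product, so our plate needs its own check. I'll divide one RNA preparation among replicate wells with either just enough rated capacity for the probe or twice that. I'll program whichever gives more normalized signal, raise RNA input if peaks are small, and lock both amounts for every well.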